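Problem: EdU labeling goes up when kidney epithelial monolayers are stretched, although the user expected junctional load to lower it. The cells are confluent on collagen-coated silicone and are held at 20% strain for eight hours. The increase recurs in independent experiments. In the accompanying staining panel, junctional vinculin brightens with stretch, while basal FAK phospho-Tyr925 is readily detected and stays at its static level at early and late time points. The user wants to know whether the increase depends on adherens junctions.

Assessment: A plain stretched-versus-static comparison becomes misleading when strain also activates focal adhesion kinase (FAK) at matrix adhesions. The added growth signal can hide junctional inhibition, even where focal adhesions look scarce, and the experiment then needs a FAK inhibitor before and during stretch. Here, FAK phosphorylation stays level throughout, while the vinculin and EdU responses show that strain reaches the cells. There is no stretch-induced FAK signal to suppress.

Action: Accept the increase and proceed with the ordinary test of junction dependence, without an inhibitor. Set up control and α-catenin knockdown cultures, each with static and stretched chambers, and confirm depletion. Express the EdU-positive fraction under stretch relative to its matched static value, then compare the logarithms across a minimum of four independent experiments. Loss of the increase after knockdown supports a junction-dependent response.

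Note: Reports on junctional load are mixed, and it does promote proliferation in some epithelia. Recheck both the direction of the response and the phospho-FAK stain after changing the cell line or coating.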